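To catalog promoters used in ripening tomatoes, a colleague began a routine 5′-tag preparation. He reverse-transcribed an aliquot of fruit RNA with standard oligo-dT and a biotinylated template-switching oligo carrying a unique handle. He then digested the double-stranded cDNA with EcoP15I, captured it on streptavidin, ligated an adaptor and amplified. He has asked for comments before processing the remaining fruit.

I would reorder the oligo-dT so that both oligos carry 5′ biotin-TEG. His standard primer can create byproducts that contain its sequence and accompany real tags through purification, and the modification suppresses them. Extra poly(A)-end material on the beads should be harmless, provided he amplifies from the adaptor and the handle unique to the switching oligo. Little evidence exists on how large the gain is. He should remake this library from the same RNA and compare the two for primer-containing reads, counting both orientations before filtering.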